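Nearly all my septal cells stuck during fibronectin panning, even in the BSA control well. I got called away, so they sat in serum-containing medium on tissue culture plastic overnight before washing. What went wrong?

The overnight wait did it. Panning selects the cells that attach to fibronectin fastest, within about 20 minutes. Given hours, almost any viable chondrocyte sticks, and serum supplies vitronectin and fibronectin, so even the BSA well becomes adhesive. The cells are probably fine, just unselected.

For the repeat:

- Coat wells overnight at 4°C with 10 µg/ml fibronectin in PBS containing calcium and magnesium. Block these and the control wells with 1% heat-denatured BSA for an hour.
- Wash and strain the cells, then seed about 4,000 per ml in serum-free medium, using 1 to 2 ml per well of a six-well plate.
- Incubate for 20 minutes at 37°C, remove the medium, rinse gently twice and only then add serum.

Expect almost none to stick to BSA. If the control still fills up, use fresh BSA and non-treated plastic. On fibronectin, about half of fresh septal cells can stick even with correct timing, since ordinary chondrocytes bind too. This varies between labs, so count your own yield, and seed more thinly and pick single colonies if you need progenitors.

You can keep the current cells as an unselected population, or detach them gently, let them recover for 30 minutes in suspension and pan again. Culture changes their integrins, though, so use a fresh digest if you need a clean comparison.

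If you might be called away again, leave the cells in their tube until you have a clear half hour.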